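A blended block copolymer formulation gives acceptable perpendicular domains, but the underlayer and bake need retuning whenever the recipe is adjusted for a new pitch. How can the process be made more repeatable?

I would fix the overall composition and change pitch by mixing two stocks, since composition shifts move the underlayer's neutral point.

1. Make short-pitch and long-pitch stocks with matching block fractions and homopolymer loading, then calibrate pitch against mixing ratio.
2. Keep thickness at a constant multiple of the pitch, because thickness mismatch can mimic an underlayer problem.
3. Screen crosslinked underlayers with both stocks, and choose the centre of their shared window.
4. Set one bake, long enough for the slowest formulation, under nitrogen at a verified wafer temperature. If thickness drops during baking, short additives may be evaporating, so use longer ones.

Run a reference wafer with each batch to catch drift. If the windows don't overlap, split the pitch range between two fixed recipes.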